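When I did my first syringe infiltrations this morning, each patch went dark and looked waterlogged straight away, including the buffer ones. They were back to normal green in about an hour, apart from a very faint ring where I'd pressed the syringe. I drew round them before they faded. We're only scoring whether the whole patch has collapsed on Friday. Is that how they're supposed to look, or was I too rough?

Yes, that's exactly how they should look. The dark, waterlogged appearance is liquid filling the air spaces inside the leaf, so it shows that the infiltration worked, and it clears as the water is absorbed and evaporates. A faint ring from the syringe is common too. Being too rough would have left a hole, a tear or a crushed spot that stayed dark.

Drawing round the patches before they faded was the right thing to do. Keep the plants in their usual conditions, and on Friday compare each outlined area with the buffer patches, which should still be green and intact. The rings may turn a little pale or brown by then, but a mark confined to where you pressed doesn't count as collapse. There's no need to redo anything.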